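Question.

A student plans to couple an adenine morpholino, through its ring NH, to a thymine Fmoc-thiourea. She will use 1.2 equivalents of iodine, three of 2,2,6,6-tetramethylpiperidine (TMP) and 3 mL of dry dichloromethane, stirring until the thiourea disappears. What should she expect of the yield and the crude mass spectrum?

Model answer. A helper reagent carries the same reactive group as the intended partner. When both draw on a limited supply, the helper's share comes out of the product. Likewise, when DNA breaks are tagged with fluorescent nucleotides, ordinary nucleotides in the mixture probably get added first and leave some breaks dark.

Here two secondary amines divide the carbodiimide formed from the thiourea. TMP is known to react despite its four methyl groups. Expect a reduced yield even at full conversion, with TMP adducts as the leading side products; look for a neutral mass of thiourea plus 107.16 Da.

She should substitute N-ethylmorpholine, which is tertiary and forms no stable adduct. Starting with 10–20 equivalents is sensible, because a large excess increases the yield and leaves Fmoc in place.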